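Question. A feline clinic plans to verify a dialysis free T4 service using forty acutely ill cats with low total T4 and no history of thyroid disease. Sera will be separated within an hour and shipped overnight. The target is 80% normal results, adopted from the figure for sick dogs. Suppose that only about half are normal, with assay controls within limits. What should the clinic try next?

Model answer. The target and the test panel have different entry requirements. A standard set on all comers gets credit for many straightforward cases. A panel already abnormal on a related measure lacks those cases, and can miss the standard even when the method is working properly.

The canine target includes patients with normal total T4 and, almost invariably, normal free T4. The clinic's panel has no equivalent animals. It therefore risks dismissing a sound service, or diagnosing hypothyroidism in cats that are merely ill. In sick euthyroid dogs with low total T4, a normal rate of one half would be within the plausible span of 41% to 97%. That span reflects limited, conflicting evidence with no settled explanation, and whether cats behave similarly has to be checked.

The next move is to rebuild the target. The clinic should obtain the service's results for euthyroid cats with low total T4 and comparable illness, under the same kit and reference interval, and compare its own proportion and exact binomial interval with those. It can also submit sera from sick cats with normal total T4, which should rarely read low if selection explains the shortfall. Finally, it should recall the cats with low free T4 once they are well, provisionally two to four weeks after discharge as for dogs. A return to normal would support euthyroidism, and only persistently low results would justify a thyroid investigation.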